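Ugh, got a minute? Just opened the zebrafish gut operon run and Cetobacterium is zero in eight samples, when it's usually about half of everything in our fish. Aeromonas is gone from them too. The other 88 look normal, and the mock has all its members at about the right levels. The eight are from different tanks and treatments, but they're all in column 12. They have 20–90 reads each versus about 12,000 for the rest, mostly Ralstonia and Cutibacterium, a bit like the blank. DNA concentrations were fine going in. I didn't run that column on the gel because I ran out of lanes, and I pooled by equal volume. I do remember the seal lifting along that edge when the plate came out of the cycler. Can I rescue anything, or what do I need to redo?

You only need to redo the PCR for those eight. The lifted seal almost certainly let column 12 evaporate, and pooling by volume carried the failure through. Ralstonia and Cutibacterium are typical background contaminants, so the missing Cetobacterium and Aeromonas say nothing about the fish. Discard those reads, since sequencing the same products deeper won't help.

If you still have the plate, look for low volumes in that column and run any remainder on a gel beside a good well. Then amplify the original extracts with the same input and cycle number, using inner wells and a firmly pressed seal or strip caps. Include a blank, the mock and two or three samples that worked, so you can check for a batch effect.

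Look for the band at roughly 4 to 5 kb, then quantify and pool by mass. They can join another run if the barcodes don't clash. If they fail again while the controls work, try a tenfold dilution for inhibitors and check DNA integrity before re-extracting. Use fresh aliquots of that column's barcoded primers too.

The other 88 are fine to analyse now, though glance at the read counts in column 11 for milder evaporation. If a rerun isn't worthwhile, report the eight as technical failures. They're spread across tanks and treatments, so you mostly lose a little power.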